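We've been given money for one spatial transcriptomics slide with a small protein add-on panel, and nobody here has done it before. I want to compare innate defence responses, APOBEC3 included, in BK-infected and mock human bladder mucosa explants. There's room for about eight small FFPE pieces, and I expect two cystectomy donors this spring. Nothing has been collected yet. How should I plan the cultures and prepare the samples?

I'd use two donors, each with duplicate mock and BK explants, harvested around day 21, treating the results as a pilot. APOBEC3 protein appears late, as infected cells are extruded, so early harvests can miss it. Speak to the facility first about dimensions, protein compatibility and custom BK probes, and whether they can distinguish APOBEC3A from 3B.

Culture tumour-free mucosa, ideally without prior BCG, as 3 mm pieces, urothelium upwards on inserts. Infect with high-titre stock for two to four hours. Grow spares to check timing and mock viability, since bladder tissue and transcripts may follow a different schedule, and rehearse on surplus ureter if possible.

Fix in neutral buffered formalin for about 24 hours and embed on edge. Choose pieces by H&E, large T staining and RNA quality (ideally DV200 above 50%), since infection is patchy and urothelium sheds. Include extruding VP1-positive cells and their virus-negative neighbours, where most APOBEC3 appears. Array the pieces in one block and cut fresh sections.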